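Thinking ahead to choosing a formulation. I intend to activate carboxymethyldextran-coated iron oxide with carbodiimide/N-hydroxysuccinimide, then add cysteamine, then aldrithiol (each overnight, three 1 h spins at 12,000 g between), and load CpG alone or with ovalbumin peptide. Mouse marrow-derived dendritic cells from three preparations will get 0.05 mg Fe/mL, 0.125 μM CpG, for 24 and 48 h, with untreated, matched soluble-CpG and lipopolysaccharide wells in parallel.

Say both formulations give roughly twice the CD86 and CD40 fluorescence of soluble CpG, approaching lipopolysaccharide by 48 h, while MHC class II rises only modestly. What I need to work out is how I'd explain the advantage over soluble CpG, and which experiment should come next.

Soluble CpG must reach endosomal TLR9, and 0.125 μM is usually submaximal. Particles can carry many copies in per uptake event and prolong endosomal exposure. Similar results with and without peptide fit this mechanism, as does the modest MHC class II rise, since these cultures often express substantial amounts already.

The main alternative is stimulation by the carrier, its linker or adsorbed endotoxin, none of which is present in the soluble-CpG wells. To explain the advantage, it would need to contribute about as much as soluble CpG does, or synergize with it. Dextran-coated iron oxide is generally a weak stimulus at this dose, and residual pyridyl disulfides are not established strong adjuvants, while the washes remove most free reagents. Intrinsic activity is therefore unlikely to account for a response approaching lipopolysaccharide. Endotoxin is less predictable after several days of handling and merits a direct measurement.

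Aggregation could also contribute. Overnight cysteamine treatment permits disulfide bridging between particles, and repeated pelleting favors clusters that settle onto cells. This could readily double the cellular dose, but it would still be improved CpG delivery, albeit dependent on culture geometry.

The best working explanation is thus more efficient delivery of CpG to TLR9, although these data alone do not prove it. The next experiment should compare conjugated and soluble CpG dose responses alongside identically processed CpG-free particles, those particles plus free CpG, and particles bearing a non-stimulatory GpC oligonucleotide, with endotoxin and size in medium checked. The expected result is near-baseline staining with control particles, a soluble-like response to the unlinked mixture, and a leftward shift with conjugation. Labeled CpG would show whether uptake explains that shift. The peptide-bearing formulation is the one to advance to T cell priming, since it adds antigen without losing adjuvant activity.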